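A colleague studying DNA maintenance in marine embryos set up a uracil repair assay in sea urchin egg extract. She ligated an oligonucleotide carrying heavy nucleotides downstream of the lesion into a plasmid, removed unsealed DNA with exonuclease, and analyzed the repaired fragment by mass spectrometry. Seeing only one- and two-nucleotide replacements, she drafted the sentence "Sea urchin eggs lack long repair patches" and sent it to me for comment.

Her sentence goes beyond her data, chiefly because ligation left her plasmid relaxed. In frog egg extract, relaxed DNA can show almost no patches beyond two nucleotides even though these dominate on supercoiled DNA. Endogenous topoisomerases do not remove the difference. The evidence is narrow, the mechanism is unproven and the effect appears modest in human extract, so she must test sea urchin directly. I suggested these steps.

1. Design several downstream sequences, including a GC-poor one, which may reveal long patches even on relaxed DNA.
2. Place ¹³C/¹⁵N nucleotides on the 5′ and 3′ flanks in separate substrates. Downstream labels miss upstream excision and can overcount single-nucleotide repair.
3. Most importantly, divide each preparation after ligation and exonuclease cleanup. Give one half DNA gyrase and ATP for about three hours at 37°C, and mock-treat the other. Phenol-extract and precipitate both.
4. Check supercoiling on an intercalator-free or chloroquine gel, since ethidium separates the two closed forms poorly.
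5. Run both forms together, starting near 150 nM plasmid and 1.5 µg/µl extract protein. Do not incise the lesion beforehand, because that favors single-nucleotide patches. Establish completion with a time course of about an hour, extending it if necessary, and try a second extract concentration.
6. Cut out the labeled fragment and collect negative-ion electrospray spectra. Calculate mass as charge × (m/z + 1.008). Changing U to T adds 14 Da, while replacing each fully labeled purine subtracts about 15 Da. Express each peak height as a fraction of all repair products, and treat total label loss as a minimum length.
7. Report every distribution with its topology, sequence and extract concentration, without assuming that either form represents chromatin.

For now, she can say only that downstream replacement was short on one relaxed substrate under her conditions.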